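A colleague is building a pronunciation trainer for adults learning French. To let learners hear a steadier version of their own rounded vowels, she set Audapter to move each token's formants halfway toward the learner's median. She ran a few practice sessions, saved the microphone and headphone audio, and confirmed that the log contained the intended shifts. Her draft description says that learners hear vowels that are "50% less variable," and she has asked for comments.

The 50% describes only what she requested. Tracking and filtering errors can rival the small differences between natural vowels, so even gain 0 may leave about half the deviation. That estimate comes from one implementation, and she needs her own.

She should track both recordings with independent offline software, then divide each learner's mean heard distance from the baseline median by the mean produced distance, both in cents. To reach one half, she should start at gain 0 and raise it only if this ratio is clearly below 0.5. Her description should quote the measured ratio.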